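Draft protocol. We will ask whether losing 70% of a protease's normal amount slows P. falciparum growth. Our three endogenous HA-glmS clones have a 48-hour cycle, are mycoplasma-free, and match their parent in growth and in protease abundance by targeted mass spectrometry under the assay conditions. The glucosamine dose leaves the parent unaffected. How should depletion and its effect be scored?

Comments. A claim about normal abundance is to rest on edited cells, which is risky when editing displaces the starting level. This cassette can raise expression unprompted, and an apparent knockdown then mostly removes a surplus. For that to happen, however, the untreated clones must differ from the parent. These contain the same amount by an assay independent of the tag, so a 70% loss within a clone is a 70% loss from normal. Use the standard design:

1. Split each synchronised clone with and without glucosamine, in three biological replicates.
2. Blot stage-matched samples with anti-HA, normalise for loading, and divide treated by untreated.
3. Follow parasitaemia for at least three cycles, comparing each treated culture with its untreated partner.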